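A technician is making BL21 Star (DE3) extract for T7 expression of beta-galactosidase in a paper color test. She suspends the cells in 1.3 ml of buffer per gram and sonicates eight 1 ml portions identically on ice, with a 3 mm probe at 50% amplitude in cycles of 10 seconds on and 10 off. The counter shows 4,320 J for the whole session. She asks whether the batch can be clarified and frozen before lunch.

The answer follows from what sets an extract's yield. Sonication opens cells, so activity initially rises with energy. Beyond an optimum, further energy lowers activity. What each portion experiences is the dose, D = E/V, where E is joules delivered and V is milliliters treated.

Write the yield after direct freezing as Y − L, where Y is the yield at the optimum and L is the loss from excess sonication. Run-off, meaning an hour at 37°C followed by another spin, can return part of L. It therefore earns its place when L is substantial, as it is near 1,070 J/ml with these settings, even in BL21 Star.

Here the energy was shared among eight portions, so D = 4,320/8 = 540 J/ml. That is the optimum for this setup, making L zero and leaving nothing to rescue.

The ordinary procedure is right. She should add DTT to 3 mM, clarify for 10 minutes at 12,000 × g and 4°C, and flash-freeze the supernatant before lunch.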